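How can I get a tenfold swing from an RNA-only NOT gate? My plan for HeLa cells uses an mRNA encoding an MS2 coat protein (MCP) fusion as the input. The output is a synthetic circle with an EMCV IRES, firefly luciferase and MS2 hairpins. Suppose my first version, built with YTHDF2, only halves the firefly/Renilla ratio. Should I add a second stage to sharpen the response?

**Best answer:** A ratio like that arises when MCP holds its partner on the hairpins and the partner lowers expression. Your swing is one divided by the fraction of output remaining, so tenfold requires 90% repression. Revisit the partner before adding a stage.

Shopping only among circle-decay factors misses strong options. Tethered CNOT7 and DCP1A each remove more than nine tenths of a synthetic circle's luciferase signal in human cell lines, even though they come from the machinery that strips tails and caps.

Make MCP fusions of both, and run them beside your YTHDF2 fusion and Flag-MCP. Give each to your output circle and to a version lacking hairpins, with a hairpin-free Renilla reference. At 48 hours, divide each firefly/Renilla ratio by the matching Flag-MCP mean. Should raw output from the hairpin-free version fall as well, cut the dose and check cell health.

Don't represent the "no input" state with inactive CNOT7 D40A, which still represses. Use Flag-MCP for that, and build the gate around the fusion with the largest hairpin-dependent swing, aiming for remaining output of 0.1 or less.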